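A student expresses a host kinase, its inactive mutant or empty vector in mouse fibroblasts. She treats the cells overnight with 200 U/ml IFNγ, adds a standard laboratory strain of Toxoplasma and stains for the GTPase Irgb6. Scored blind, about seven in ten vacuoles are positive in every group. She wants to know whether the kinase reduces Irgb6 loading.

**Do her counts rule out an effect?**

No. Strong induction may supply enough Irgb6 to overwhelm the kinase, and a vacuole that loses most of its coat can still score positive.

**What should she change?**

She should titrate IFNγ in control cells, then compare constructs near the lowest dose giving reliable loading, perhaps 0.3 U/ml. She should select vacuoles by phase contrast and measure each one's background-subtracted intensity.

**When would a negative result be convincing?**

It would be convincing if intensities matched closely throughout the rising part of the dose curve.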